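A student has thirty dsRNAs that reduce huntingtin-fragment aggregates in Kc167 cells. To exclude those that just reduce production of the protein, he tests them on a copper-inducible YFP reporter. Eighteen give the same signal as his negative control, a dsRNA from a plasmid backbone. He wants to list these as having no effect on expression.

**What has he established?**

He knows only that they resemble the control. If it lowers YFP by accidentally silencing a host gene, all eighteen lower YFP just as much.

**What should he run next?**

He should compare per-cell fluorescence in identically induced wells given no dsRNA, backbone dsRNA or an unrelated control, over independent experiments. Such bias is sparsely documented, so it needs measuring.

**Which outcome would justify his list?**

All three conditions should agree well within his tolerance. If the backbone wells alone are dim, he must retest his hits against a validated replacement.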